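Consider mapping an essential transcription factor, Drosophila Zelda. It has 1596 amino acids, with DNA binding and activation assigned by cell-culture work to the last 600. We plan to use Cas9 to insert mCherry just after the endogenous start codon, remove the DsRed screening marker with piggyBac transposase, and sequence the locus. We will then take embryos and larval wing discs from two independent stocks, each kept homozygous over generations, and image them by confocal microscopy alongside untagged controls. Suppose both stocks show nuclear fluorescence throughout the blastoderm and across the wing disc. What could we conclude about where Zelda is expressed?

I imagine the tagged Zelda being translated from maternal RNA, entering nuclei and having to activate the zygotic genome within the first few hours. Could mCherry get in its way? Its distance in sequence from the DNA-binding and activation regions is only modest reassurance, because cell culture could miss functions of the N-terminus. The stocks provide a much stronger test. Every Zelda molecule made from that start codon carries the tag, including the maternal supply, and the embryos develop into fertile adults generation after generation. A defect severe enough to derail development would have prevented that. Subtle changes in activity or stability remain possible, but are unlikely to create expression across a whole tissue.

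Next I ask whether the glow belongs to something else. The DsRed marker has been removed, the locus sequenced and autofluorescence checked with untagged controls. Free mCherry would not be expected to concentrate in nuclei. The fluorophore does take tens of minutes to mature, so it could under-report newly made protein, but that cannot produce a false positive. Nor could the maternal supply plausibly survive days of growth and dilution to light up a wing disc.

I would conclude that Zelda is expressed from its endogenous locus and is nuclear throughout the blastoderm and across the larval wing disc, so its expression extends well beyond early genome activation. The tagged protein supports viability and fertility. The images do not distinguish isoforms sharing that N-terminus or show that the disc requires Zelda.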